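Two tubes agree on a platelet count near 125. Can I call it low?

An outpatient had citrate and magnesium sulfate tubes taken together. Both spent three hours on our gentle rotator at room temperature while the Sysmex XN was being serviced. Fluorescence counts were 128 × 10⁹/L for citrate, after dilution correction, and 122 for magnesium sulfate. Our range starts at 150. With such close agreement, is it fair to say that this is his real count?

No, because both tubes shared the rotator, and both anticoagulants allow clumps to form during continuous mixing. Magnesium sulfate barely changes in a rack but loses about a third after three hours of rotation. Citrate loses around 15% at rest and around 30% when rotated. Similar errors can therefore produce convincing agreement, even by fluorescence.

Divide each result by one minus its expected fractional loss. Citrate gives 128 / 0.70, and magnesium sulfate gives 122 / 0.67. Both come to roughly 180 × 10⁹/L, so he probably has a normal count. Do not apply the citrate dilution factor again.

Report the measured numbers with a handling comment, and describe 180 only as an approximation. The typical losses have a limited evidence base, and one patient can depart from them considerably. A negative smear would not settle it, since tiny aggregates may fall below the reporting criterion.

Ask for a new sample and run it promptly, in EDTA unless he is known to clump in it. EDTA tolerates rotation well. During future downtime, stand the other tubes upright and invert them just before analysis, preferring magnesium sulfate for any wait.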